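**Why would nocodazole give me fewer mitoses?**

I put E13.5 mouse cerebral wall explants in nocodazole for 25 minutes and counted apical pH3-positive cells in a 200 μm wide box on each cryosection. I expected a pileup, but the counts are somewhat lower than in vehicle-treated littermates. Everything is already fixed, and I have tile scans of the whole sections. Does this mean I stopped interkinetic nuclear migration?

**Accepted answer**

You can't tell yet, because your box may now cover less of the original tissue. Nocodazole can make the wall thinner and the apical surface around 1.2–1.3 times longer. That pushes about one mitosis in five outside a fixed-width window.

Open your tile scans and follow the ventricular edge between anatomical landmarks you can match across littermates. Then calculate:

s = treated length / control length

Corrected treated density = s × 100 × count / traced μm within your box

Alternatively, count every apical mitosis between those landmarks, which does the same job. Show raw and corrected values alongside s, and include its error in your test.

Labs haven't all seen the same thing, so check that your walls really are thinner. En face ZO-1 staining helps too: if endfeet spread equally in both directions, fixed-thickness sections need s², and your decrease could become an increase.

If a shortfall survives, impaired migration is plausible. Measuring it takes live imaging, though, because slower mitotic exit can mask missing arrivals.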